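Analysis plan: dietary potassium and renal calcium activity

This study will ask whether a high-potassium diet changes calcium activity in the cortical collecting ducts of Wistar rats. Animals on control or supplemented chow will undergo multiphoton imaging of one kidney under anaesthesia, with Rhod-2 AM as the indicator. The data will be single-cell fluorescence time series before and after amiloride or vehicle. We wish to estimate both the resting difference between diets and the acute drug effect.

Only ducts loaded by distal tubular or adjacent interstitial micropuncture will be analysed, starting with 100–200 µM dye and 30 minutes of de-esterification. Subcapsular injection barely labels mouse collecting ducts, even with anion transport blocked, and would make empty cells appear inactive. Because that evidence is qualitative and from another species, a pilot will verify loading and stability over the full recording.

Eligible cells must be undamaged, lie in flowing ducts, and show diffuse cytoplasmic fluorescence clearly above that in uninjected regions. Proximal brightness will not count.

Spontaneous peaks may be roughly threefold, so a peak following amiloride will not itself define a response. Equal baseline and treatment windows will be sampled at 1 Hz. We will compute (F − B)/(F₀ − B), where B is background and F₀ is baseline fluorescence between peaks. Mean signal and peak frequency will be averaged per rat, with baselines compared between diets and changes compared against vehicle.

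Luminal diameter will be reported because diet and drug may alter flow. Silent cells must pass a final ATP challenge. Uneven loading rules out responder percentage as an endpoint.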